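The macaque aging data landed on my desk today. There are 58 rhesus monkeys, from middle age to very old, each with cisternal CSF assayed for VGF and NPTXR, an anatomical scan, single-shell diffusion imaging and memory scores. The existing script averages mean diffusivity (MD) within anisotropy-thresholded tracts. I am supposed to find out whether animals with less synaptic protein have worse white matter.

What else would give a monkey both low protein and high MD? Over this age range, ventricles could. A larger fluid space may dilute the proteins, and fluid sharing voxels with a tract pushes its MD up. A mildly contaminated voxel can still pass the script's threshold, and covarying white matter volume would not settle it.

So I need ventricular and intracranial volumes first. I'll regress the former on the latter, standardize the residual as V, and plot it against both proteins and regional MD. Then I'll fit MD ~ protein + age + sex with and without V on identical animals. VGF and NPTXR each get their own comparison in every tract, because one holding up tells me little about the other. I'll tabulate both slopes, their confidence intervals and the fraction lost, 1 − (slope with V / slope without V), then rerun without the memory-impaired monkeys.

The support for this concern is thin and comes from humans, so my plots must show whether it carries over. I'll call a steady slope independent of ventricular size. If much of it goes, I can only say it is inseparable from enlargement, since V may also absorb true degeneration.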